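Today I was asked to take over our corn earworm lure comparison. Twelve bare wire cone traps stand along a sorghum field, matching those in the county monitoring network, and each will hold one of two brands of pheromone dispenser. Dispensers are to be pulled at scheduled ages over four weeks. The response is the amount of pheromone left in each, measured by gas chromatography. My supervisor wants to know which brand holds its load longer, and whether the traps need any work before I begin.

Bare wire makes me pause, because it matters when the goal is a large catch. Males appear to home in on brightness as well as odor at night, so a gray cone collects fewer than one covered in white cheesecloth.

Here, though, I am measuring the chemical remaining in a dispenser. That depends on the formulation, time and weather, and no moth has to see or enter the trap for me to get my number. The cones only need to provide the exposure that lures get in the county network, which they already do. I will leave them bare.

I will assign brands and collection ages to traps at random, with replicates of each combination, and extract unused dispensers to establish the starting loads. Each retrieved dispenser goes into its own sealed vial in the freezer until analysis. I will extract them all the same way with an internal standard, divide the remaining amount by that brand's starting load, and compare the declines over time. The traps can go into service as they are.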